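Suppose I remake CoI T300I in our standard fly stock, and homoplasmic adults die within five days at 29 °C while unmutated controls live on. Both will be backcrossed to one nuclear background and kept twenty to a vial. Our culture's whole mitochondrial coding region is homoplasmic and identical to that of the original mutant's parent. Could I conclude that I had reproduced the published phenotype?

Best answer. Rebuilding an allele in a convenient stock can separate it from a harmless variant that its effect requires. T300I is such an allele: it kills with leucine at CoIII residue 109, but is rescued by the proline in most stocks.

For that to mislead you, though, your donor would have to differ from the original at the partner site. An identical coding region includes CoIII, so your flies already have the leucine.

So yes, that result would reproduce the phenotype. Your standard stock is a matched maternal donor. Select the mutation in it, backcross through females as planned, and report the survival curves.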